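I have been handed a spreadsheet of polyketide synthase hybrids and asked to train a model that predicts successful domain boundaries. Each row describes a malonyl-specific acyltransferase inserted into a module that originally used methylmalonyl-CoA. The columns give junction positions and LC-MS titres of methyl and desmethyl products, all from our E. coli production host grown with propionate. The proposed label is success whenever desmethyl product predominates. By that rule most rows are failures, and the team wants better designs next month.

Before fitting anything, I need to know what these labels measure. The product ratio should roughly equal module selectivity multiplied by the ratio of available extenders. Propionate raises methylmalonyl-CoA, while the cells keep malonyl-CoA low, so a sound hybrid could land in my failure class. My model would then learn to avoid perfectly usable junctions.

I will leave those rows unlabelled and request new cultures. The host needs matC to import malonate and matB to activate it. At an OD600 of 0.6, we will cool to 18 °C, add 0.1 mM IPTG with 20 mM each of propionate and neutralized malonate, and harvest after six days. Ratios can move more than a hundredfold, easily crossing our cutoff.

I cannot just multiply the old numbers by a correction factor, since little is known about how the response varies among hybrids. I want controls lacking matBC, malonate or both, and a real gain in desmethyl titre. Where nothing changes, I will ask for malonyl-CoA measurements. Only the supplemented cultures will supply my training labels.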